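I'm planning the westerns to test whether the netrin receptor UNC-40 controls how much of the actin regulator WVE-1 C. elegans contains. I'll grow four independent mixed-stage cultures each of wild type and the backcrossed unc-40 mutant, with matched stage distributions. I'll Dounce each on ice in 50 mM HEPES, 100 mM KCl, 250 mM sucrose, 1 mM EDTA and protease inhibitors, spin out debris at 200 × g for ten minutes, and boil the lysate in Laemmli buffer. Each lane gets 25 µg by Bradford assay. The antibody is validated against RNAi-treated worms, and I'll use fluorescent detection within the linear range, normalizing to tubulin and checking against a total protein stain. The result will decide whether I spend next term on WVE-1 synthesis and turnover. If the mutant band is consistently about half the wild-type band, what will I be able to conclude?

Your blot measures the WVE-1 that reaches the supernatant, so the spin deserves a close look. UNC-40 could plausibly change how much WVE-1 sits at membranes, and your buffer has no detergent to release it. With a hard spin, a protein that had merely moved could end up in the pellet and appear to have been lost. The same could happen in a gentle spin if WVE-1 is attached to something large, so what counts as debris here? Besides unbroken worms, the pellet can contain nuclei, tissue fragments and large pieces of plasma membrane with their actin cortex. Those include the very places where a receptor might control an actin regulator. Nothing in your plan shows that the discarded share is small, or equal in the two strains.

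Your controls cannot settle this, because they all examine the supernatant. Tubulin and bulk protein could remain steady while WVE-1 moves, and a shift caused by the genotype would be just as reproducible as a true loss.

A halved band would thus mean less WVE-1 in cleared lysate, with reduced abundance and redistribution both still possible. Keep each pellet, resuspend it to the volume of its supernatant, boil both in Laemmli buffer and load equal volumes. Compare their summed signal between strains, relative to their summed total protein. A lower sum would justify the term on synthesis and turnover, whereas a gain in the pellet that offsets the loss would point to localization.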